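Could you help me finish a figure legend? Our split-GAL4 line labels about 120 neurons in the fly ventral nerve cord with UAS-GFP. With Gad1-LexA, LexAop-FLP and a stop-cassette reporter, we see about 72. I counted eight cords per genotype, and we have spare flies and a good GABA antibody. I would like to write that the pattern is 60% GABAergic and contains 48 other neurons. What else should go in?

Hold back both figures, because each assumes that your 72 cells are among the 120. A flip-out genotype can apparently label many neurons outside the counted parent pattern, which would make 60% too high and 48 too low. I would proceed as follows.

1. Stain the parent UAS-GFP cords for GABA. In each cord, divide the cells positive for both labels by all GFP cells, and count the GFP cells lacking GABA. This step supplies the numbers you want.
2. Count matched cholinergic and glutamatergic intersections. If they total clearly more than 48, your classes overlap, include outside cells or both. The three together can approach double the parent, though how often this happens is unknown.
3. Stain the intersections for GABA to assess purity and overlap. Multiplying 72 by its purity will not tell you how many belong to the parent.
4. Compare positions and projections, and check for leak in controls lacking FLP or one hemidriver.

Meanwhile, let the legend list the two counts separately, each with its genotype, spread and sample size.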